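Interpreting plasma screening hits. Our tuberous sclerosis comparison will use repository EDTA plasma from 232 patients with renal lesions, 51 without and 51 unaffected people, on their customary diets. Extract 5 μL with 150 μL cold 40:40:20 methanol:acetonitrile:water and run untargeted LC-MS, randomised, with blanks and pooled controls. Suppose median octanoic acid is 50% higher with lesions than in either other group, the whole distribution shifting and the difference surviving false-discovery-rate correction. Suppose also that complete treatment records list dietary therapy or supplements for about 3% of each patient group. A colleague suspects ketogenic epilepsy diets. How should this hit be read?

Ketogenic diets, especially those containing medium-chain triglycerides, can raise plasma octanoic acid substantially. However, 3% means about seven patients with lesions and one or two without. They could create a high tail but would barely move the median, and exposure is equal between the patient groups. A dietary explanation would require widespread, unrecorded use concentrated in the lesion group, which complete records make implausible.

If the conclusion proved wrong despite clean blanks and stable pools, one unseen step would be peak identification. The antiseizure drug valproate is an isomer of octanoic acid, so both appear at m/z 143.108 in negative mode. Yet therapeutic valproate reaches hundreds of micromolar, roughly a hundred times ordinary octanoate or more. Co-elution should produce enormous peaks in treated patients from both groups, which fits poorly with a modest shift of the whole distribution.

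The controls would also miss differences arising before extraction. Fasting state or lipolysis during handling could shift a whole group by this much, but only if lesion samples were collected or stored differently from both comparison groups. Nothing given indicates that, and repository records can check it.

The hit should be read as a lesion-associated increase that ketogenic therapy does not explain. It merits a targeted assay with authentic standards that separates octanoate from valproate, followed by comparison against collection details, kidney function and medication, including mTOR inhibitors. It remains a candidate marker, with no evidence yet that the lesions themselves produce it.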